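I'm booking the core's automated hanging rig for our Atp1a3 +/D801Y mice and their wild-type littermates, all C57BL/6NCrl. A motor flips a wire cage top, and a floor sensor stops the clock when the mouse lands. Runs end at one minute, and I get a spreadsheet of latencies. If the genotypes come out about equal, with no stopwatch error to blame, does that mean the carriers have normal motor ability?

No, because the sensor still measures only time on a grid. This line shows no significant difference on that measure, yet falls from a thin rod much sooner than wild types. The carriers climb less and sometimes hook their hind paws and wrap their tails, which probably helps them hang on. My spreadsheet would show none of it.

So I need a camera on the rig to score movement, hooking and wrapping. I also need the same mice on a rod, with test order balanced and rest between. I'll use a metal one, 3 mm across and 36 inches long, fixed between posts 24 inches above padding. Each mouse gets three trials of up to 60 seconds, scored for fall time, hindlimb lifting and travel. Reaching a post counts as success.

Earlier falls on the rod alone would show a deficit that the rig misses, though not necessarily weakness. In that case I'll take grip meter readings and reset the rig to several minutes to check endurance.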